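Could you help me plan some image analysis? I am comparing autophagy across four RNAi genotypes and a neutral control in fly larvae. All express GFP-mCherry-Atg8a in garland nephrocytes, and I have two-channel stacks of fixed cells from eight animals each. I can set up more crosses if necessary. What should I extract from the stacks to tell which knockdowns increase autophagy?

Extract each cell's overall green intensity and look for knockdowns that reduce it. Nephrocytes apparently turn this reporter over so quickly that more autophagy leaves less fluorescence. You cannot depend on big autophagosomes or on mCherry, and thresholded spots may favor the blocked genotypes.

1. Validate the direction first, since findings are sparse and labs disagree. Tor RNAi should darken your cells, while Atg5 RNAi should make them brighter.
2. Run those controls with your lines, holding driver, temperature and UAS number equal. Reimage if your settings varied, clipped bright cells or lost faint ones.
3. At a consistent depth, outline entire cells and subtract background from their mean GFP.
4. Average the three brightest representative cells in each animal, then divide by the mean across control animals.
5. Test each line against the control with one value per animal. Lines below one are your candidates for increased autophagy.

Translation and cell size also affect this relative index, so follow up important candidates with electron microscopy, Atg5 co-knockdown and a plain GFP control.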